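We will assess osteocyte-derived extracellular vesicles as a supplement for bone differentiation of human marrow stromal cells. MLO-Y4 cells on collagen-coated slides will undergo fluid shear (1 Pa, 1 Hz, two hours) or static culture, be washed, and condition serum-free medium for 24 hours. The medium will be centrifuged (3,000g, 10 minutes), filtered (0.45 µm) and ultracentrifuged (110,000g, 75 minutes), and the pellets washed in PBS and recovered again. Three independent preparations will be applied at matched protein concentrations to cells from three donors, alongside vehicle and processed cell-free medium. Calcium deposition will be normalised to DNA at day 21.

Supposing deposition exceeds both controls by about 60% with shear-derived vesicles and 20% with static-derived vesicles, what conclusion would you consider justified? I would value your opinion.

The main concern is that shear could damage cells, whose membrane fragments would pellet with secreted vesicles. As rough estimates, a million cells contain 200 µg of protein and yield 1 µg of vesicle protein daily. If 1% lysed during conditioning and a tenth of their protein passed clarification and pelleted, debris would contribute 0.2 µg. Some contamination is therefore plausible in both preparations.

To explain the difference, however, shear must add appreciably more debris, and that debris must promote mineralisation. A stress of 1 Pa is within the usual physiological estimates for osteocytes and is generally well tolerated. Material released during the two hours of flow is washed away, leaving mainly delayed death to distinguish the groups. An extra 5% lysis could rival the vesicle yield, but is unlikely under this mild loading. Inert debris would also dilute the active material at matched protein, reducing the response.

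Protein matching removes total yield as an explanation, although particle numbers per microgram may differ. The processed medium controls for material introduced by handling, and DNA normalisation accounts approximately for cell number.

Provided the pattern holds across preparations and donors, the justified conclusion is that MLO-Y4 vesicle-enriched preparations increase calcium deposition per unit DNA, and that shear makes them more effective per unit protein. Deposition is about 33% higher with shear-derived than static-derived material (1.6/1.2). This supports their promise as a culture supplement, without identifying the active component or distinguishing altered differentiation from direct promotion of mineral formation.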